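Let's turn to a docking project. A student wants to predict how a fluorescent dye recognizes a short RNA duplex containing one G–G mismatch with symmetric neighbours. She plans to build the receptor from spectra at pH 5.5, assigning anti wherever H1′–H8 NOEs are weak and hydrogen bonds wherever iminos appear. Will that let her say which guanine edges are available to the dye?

Her model could offer the dye the wrong edges. Near this pH, such mismatches can show broadened peaks and two upfield iminos, probably from Hoogsteen partners taking turns being syn, leaving one imino unbonded. She must check linewidths before assigning anti, and cannot infer bonds from visibility. Broad lines call for a temperature series well below melting. If ambiguity remains, she should try one N1-methylguanosine at the mismatch, seeking a syn C8 shift with the other iminos unchanged from the parent's, since methylation alone might produce syn. Have her settle the pair first and dock afterwards.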